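One vesicle of transmitter shifts a fly muscle's voltage by roughly 0.7 millivolts. At certain hyperexcitable synapses, the spontaneous blips usually taken for single vesicles are about twice that, probably because several go at once. Use them as your unit, and you'll find half the vesicles you should.

Now consider sequencing a clone of environmental DNA. It may contain two unrelated fragments, each beside its own copy of the carrier DNA. Software folds the identical copies together, and you believe you have one long fragment. Different mechanisms produce the same mistake: several things have been entered in the books as one. Try carrying that into microbiology.

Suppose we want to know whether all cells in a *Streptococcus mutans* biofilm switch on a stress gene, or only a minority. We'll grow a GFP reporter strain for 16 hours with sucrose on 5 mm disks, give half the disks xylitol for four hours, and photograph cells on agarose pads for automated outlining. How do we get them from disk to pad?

Everything rests on one outline enclosing one individual. Where members of a group can't be resolved, you get a few impressive objects instead of many modest ones. A clump is our oversized blip, our double fragment, and its summed light could pose as a highly induced minority. Throw the clumps out, and you may discard the strongest responders instead.

You might expect stressed biofilms to crumble. In fact, xylitol, like caffeine, can make them resist sonication within four hours, apparently by inducing a lectin that links cells to matrix already there. Four cycles that disperse controls leave big aggregates.

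So tune dispersal on the treated disks. Begin with 750 µl of buffered saline and twelve cycles, ten seconds on and ten off, at full amplitude in an ice-cold cup horn. Adjust to the shortest run giving singles and pairs, confirm that controls stay viable and bright, and use it for both groups.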